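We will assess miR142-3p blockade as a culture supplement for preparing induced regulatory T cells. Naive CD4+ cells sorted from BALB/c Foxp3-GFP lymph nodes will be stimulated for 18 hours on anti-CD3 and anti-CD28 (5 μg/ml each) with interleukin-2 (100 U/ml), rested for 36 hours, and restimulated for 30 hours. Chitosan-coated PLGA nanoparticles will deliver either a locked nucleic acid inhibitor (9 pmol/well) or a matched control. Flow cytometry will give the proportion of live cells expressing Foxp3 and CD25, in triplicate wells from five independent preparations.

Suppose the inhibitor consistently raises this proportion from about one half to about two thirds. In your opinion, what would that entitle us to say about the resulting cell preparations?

Let's start with what these markers rely on. They identify regulatory cells well in fresh mouse tissue, where most cells are resting and Foxp3 is usually epigenetically fixed. Our cells have just been restimulated, so CD25 adds little. Foxp3 remains informative, because mouse cells, unlike human ones, do not readily express it through activation alone, and brief stimulation followed by rest can induce it. However, freshly induced cells often retain a methylated Foxp3 enhancer and later lose expression, so thirty hours cannot establish commitment.

Could survival or division explain the shift? We are moving from one positive cell per negative cell to two. That takes one extra division of the positives, or loss of half the negatives, which is possible over 84 hours. The enrichment would still be real, but we could not attribute it to stability, especially as greater initial induction would look the same.

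We could therefore say that the inhibitor reproducibly gives preparations richer in Foxp3+CD25+ cells after restimulation, by about 17 percentage points, making it a promising supplement. Claiming greater yield would need absolute counts, greater stability would need sorted GFP-positive cells followed with a division dye, and greater potency would need a suppression assay.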